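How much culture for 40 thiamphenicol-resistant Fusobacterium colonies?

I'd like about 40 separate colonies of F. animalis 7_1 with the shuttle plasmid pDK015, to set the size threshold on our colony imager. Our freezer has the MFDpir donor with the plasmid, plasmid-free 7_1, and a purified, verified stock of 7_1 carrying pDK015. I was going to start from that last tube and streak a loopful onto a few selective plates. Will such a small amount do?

Yes, streak a loopful from that tube as you planned.

Huge cell numbers become necessary when the plasmid still has to get from E. coli into F. animalis. Such matings give only 10^-8 to 10^-7 transconjugants per untreated recipient. If you were starting from your other two tubes, you would grow billions of recipients, treat them with 12% ethanol for 15 minutes and wash them before mixing, which raises the per-recipient figure about fourfold.

Your starting cells already contain pDK015. Each colony comes from a resistant cell dividing, so the transfer frequency doesn't enter into your yield, and a pretreatment has no transfer step to improve. A loopful of an ordinary stock holds many more viable cells than the 40 you want.

Use pre-reduced Columbia agar with 5 µg/mL hemin, 1 µg/mL menadione and 5 µg/mL thiamphenicol. Scrape a little from the frozen stock, streak three or four plates for isolation, and incubate them anaerobically at 37°C for two to three days. Then set your threshold on the separate colonies in the final streaks.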